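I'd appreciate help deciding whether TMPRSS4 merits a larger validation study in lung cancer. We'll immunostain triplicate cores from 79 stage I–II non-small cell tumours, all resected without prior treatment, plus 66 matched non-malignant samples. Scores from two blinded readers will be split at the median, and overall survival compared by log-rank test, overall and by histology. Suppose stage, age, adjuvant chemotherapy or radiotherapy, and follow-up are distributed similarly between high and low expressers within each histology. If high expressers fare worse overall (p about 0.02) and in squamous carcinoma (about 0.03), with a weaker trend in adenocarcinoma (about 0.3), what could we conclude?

You could conclude that high TMPRSS4 expression is associated with shorter overall survival in this early-stage cohort, including within squamous carcinoma, and that it merits a larger validation study.

Blinded scoring and a prespecified median split limit bias, while the similar stage, age, treatment and follow-up make those unlikely explanations. The pooled result could mislead if high expression merely marked a histology with poorer survival, but that could not produce the difference among squamous tumours alone.

The adenocarcinoma result is inconclusive. Dividing 79 patients leaves few deaths per subgroup, so a p value of 0.3 is compatible with either a real effect or none. Nor does 0.03 versus 0.3 establish that the association is specific to squamous carcinoma, which would require an interaction test.

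Report hazard ratios with confidence intervals, then validate in an independent cohort with the scoring method and cutoff fixed beforehand. Use a multivariable Cox model including an expression-by-histology interaction, and power it for a smaller effect than you observed, since small positive studies tend to overestimate effects.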